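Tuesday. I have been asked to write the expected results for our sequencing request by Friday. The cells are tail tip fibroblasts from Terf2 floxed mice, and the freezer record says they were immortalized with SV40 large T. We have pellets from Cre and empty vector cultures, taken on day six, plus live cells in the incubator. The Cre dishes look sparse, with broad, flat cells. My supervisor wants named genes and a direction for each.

My first instinct is to write "p53 targets unchanged." But have these cells actually lost p53? I will check the genotype. If large T is the only obstacle, I am weighing an inhibitor against nearly a week of alarms from chromosome ends throughout the nucleus. Enough inhibition to immortalize a cell may well be too little for that, and those sparse dishes already suggest arrest.

So I will write that Cdkn1a goes clearly up, the p53 target set goes up, and Mdm2 goes up by an uncertain amount. I won't promise fold changes, because the evidence is narrow and large T may still blunt things.

The spare pellets can give me Cre versus vector qPCR, plus blots for loss of TRF2 and RAP1. I will seed a colony assay too, since escapers could take over and mask the response.

Once reads arrive, I will rank the genes and test Hallmark p53 and a senescence set. Cdkn1a has p53-independent inputs, so I want Mdm2 and Gdf15 agreeing. Nothing gets blamed on large T before that.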